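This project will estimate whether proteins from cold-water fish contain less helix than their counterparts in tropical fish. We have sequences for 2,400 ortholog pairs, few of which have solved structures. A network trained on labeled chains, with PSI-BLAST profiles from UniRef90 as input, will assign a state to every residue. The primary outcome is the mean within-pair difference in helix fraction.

Conventional pipelines supply only the third-round profile, whose distant homologs can obscure the query's local structure. The resulting errors would enter our helix fractions. We will instead save the profiles built from rounds 1 and 2 and combine their log-odds with the one-hot sequence, anticipating a point or two more per-residue accuracy. Scores will stay untransformed so that strong preferences remain distinguishable. Because this advantage has not appeared everywhere, we will first check it against conventional inputs on validation chains. We will then freeze the better model and calculate the paired differences.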